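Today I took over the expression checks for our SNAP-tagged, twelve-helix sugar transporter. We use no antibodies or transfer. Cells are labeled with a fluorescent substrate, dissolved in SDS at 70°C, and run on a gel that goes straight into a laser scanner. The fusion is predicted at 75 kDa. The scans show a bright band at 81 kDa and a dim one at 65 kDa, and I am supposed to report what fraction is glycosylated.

Most people would start by adding PNGase F and seeing whether the bright band drops. That would not settle it for me, because an aggregate of glycosylated chains can drop too. Reading the gel by fluorescence does nothing to change the sample chemistry. Lysis in SDS at 65°C or above can put most of a multipass protein into one narrow aggregate band, perhaps a quarter above the monomer. Meanwhile, unusual SDS binding could place the real glycoprotein at 65 kDa.

My first scan will therefore compare preparations from a single labeled culture. One lane gets our hot lysate. For the other, I will pellet membranes, rotate them overnight at 4°C in buffered saline with 1% dodecyl maltoside and protease inhibitors, and spin out the debris. That extract gets a night in reducing SDS sample buffer at room temperature.

If 81 kDa dominates only after hot lysis, I will treat it as a probable aggregate. If it holds steady, it may be real. Then I can digest the mild extract, denatured at 37°C, with an enzyme-free tube to reveal aggregation during incubation.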